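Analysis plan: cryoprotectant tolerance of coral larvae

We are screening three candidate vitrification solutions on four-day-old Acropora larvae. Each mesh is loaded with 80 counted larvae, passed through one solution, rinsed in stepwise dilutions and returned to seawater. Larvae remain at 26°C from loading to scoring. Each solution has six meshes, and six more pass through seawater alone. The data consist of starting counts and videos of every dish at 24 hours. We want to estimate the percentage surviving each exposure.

Calculate survival directly as 100 × S/N for each mesh, where N is the number loaded and S is the number of normally shaped larvae swimming forward at 24 hours. Leave stationary, spinning and irregular bodies out of S. Report all six values for each solution, with their mean and spread, beside those for seawater alone. The mesh is the unit of replication.

This calculation assumes that each swimmer is one original larva. That assumption becomes doubtful after vitrification and warming, when larvae can apparently crack into pieces that look and swim like small, normal larvae. In that setting, swimmer volumes must be compared with untreated controls before the count is called survival.

Our larvae stay at 26°C throughout, so they never form a glass that could crack. A solution might shrink them by drawing out water, but a shrunken larva is still one animal and is counted once. The screen therefore needs no volume measurements, and the solutions will be ranked on the ordinary survival percentages.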